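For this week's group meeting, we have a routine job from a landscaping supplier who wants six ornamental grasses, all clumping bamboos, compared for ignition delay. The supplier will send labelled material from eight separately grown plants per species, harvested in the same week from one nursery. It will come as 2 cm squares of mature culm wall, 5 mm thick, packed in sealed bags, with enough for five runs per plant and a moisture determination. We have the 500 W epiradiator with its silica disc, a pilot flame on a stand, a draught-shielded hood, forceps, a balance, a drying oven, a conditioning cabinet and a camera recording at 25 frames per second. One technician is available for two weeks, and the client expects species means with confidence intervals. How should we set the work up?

Six species, eight plants and five runs give us 240 ignitions, or about thirty a day over eight days, which looks manageable. The camera resolves 0.04 seconds, ample for delays of many seconds. The shared nursery and harvest week limit differences in history, and separately grown plants give us real replication, provided we average the five runs within each plant.

What could make one species seem slower to ignite? Heater drift could if we tested species in sequence, but the usual warm-up and mixed running order deal with that. Moisture certainly could, although it is part of how a living plant resists ignition, and we will have a value for every plant. Conditioning fresh 5 mm pieces might consume much of our fortnight, so testing as received makes more sense. Size is already standardised.

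The squares themselves are less uniform than they sound. Culm wall has a dense, waxy, silica-rich outer skin and a softer inner face, and ignition depends heavily on the surface receiving the heat. We expect the two faces to differ, possibly by as much as the species do, though we cannot be sure. Dropped casually onto the disc, curved pieces may tend to settle one way and flatter pieces either way. Orientation could then masquerade as a species effect, and neither replication nor the moisture figures would expose it.

We will place every square with its outer skin against the silica disc, since that is the face a fire meets on a standing culm. Otherwise we will run the standard test, with a fully warmed heater, fixed pilot position and bags opened just before use, taking one plant per species each day in random order. We will time contact to sustained flame on video and report species means with 95% confidence intervals from the eight plant means, alongside as-received moisture.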